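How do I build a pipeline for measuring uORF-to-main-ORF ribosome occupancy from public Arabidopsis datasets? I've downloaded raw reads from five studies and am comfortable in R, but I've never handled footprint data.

I'd use cutadapt, Bowtie2 and STAR to make BAM files, then riboWaltz and ORFik in R. Take one library all the way through first, then automate with Snakemake. If you'd prefer something ready-made, nf-core/riboseq handles much of the preprocessing and QC.

- Build a sample sheet recording tissue, treatment, inhibitor, nuclease, gel size window, adapter and UMI layout. Analyze initiation inhibitor libraries separately, since they don't measure ordinary occupancy.
- Trim each study according to its methods, extract any UMIs, and keep reads of about 20 to 38 nt. Deduplicate only with UMIs, because genuine footprints often share positions.
- Remove rRNA, tRNA and snoRNA reads with Bowtie2. Losing more than half is normal.
- Align to TAIR10 with Araport11 annotation, using end-to-end alignment, at most two mismatches, a maximum intron of about 5 kb and unique hits. Request transcriptome output for riboWaltz, and check that chromosome names match.
- Estimate P-site offsets for each library and read length. Expect about 12 nt for 28 nt reads. Keep lengths with clear periodicity, ideally with 60% or more in one frame.
- Find AUG uORFs with ORFik's findUORFs, using one expressed isoform per gene, and confirm translation with RiboCode or ORFquant on pooled, well-phased libraries. Use one shared uORF list throughout.
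- Count P-sites, excluding uORF portions that overlap the main ORF and roughly the first 15 and last 5 main ORF codons.

The occupancy ratio is uORF P-sites per codon divided by main ORF P-sites per codon. Start by requiring about 10 uORF and 50 main ORF reads. Transcript abundance largely cancels, but matched RNA-seq helps reveal leader changes. To test treatments, give DESeq2 the raw counts and fit a region by condition interaction, pairing regions within samples.

Report each ratio with its size window. Ribosomes with a vacant A-site leave 21 to 25 nt footprints that can be enriched near start codons, so cuts starting near 27 nt probably underestimate short uORFs. This varies between labs and may be slight, so wherever a library has periodic short reads, calculate the ratio with and without them.

Compare within studies, then look for agreement between them, because cycloheximide and digestion differences alter leader coverage. As a final sanity check, view bZIP11, whose conserved uORF should be clearly occupied.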